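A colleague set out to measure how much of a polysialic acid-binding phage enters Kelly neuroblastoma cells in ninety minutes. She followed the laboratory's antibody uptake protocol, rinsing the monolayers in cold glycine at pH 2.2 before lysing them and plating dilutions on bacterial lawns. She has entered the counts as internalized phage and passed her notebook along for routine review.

These counts may include surface phage. Acid can leave this kind of phage attached while injuring the cells, and switching to protease would inactivate it only partly. She should rerun the assay, replacing glycine with three fresh changes of medium containing 1 mg/mL polysialic acid, each for five minutes at 37 °C, followed by five PBS washes. She should then subtract the titer of matched unlysed cells, which must be comparatively small. The case against acid is only qualitative, but she can test either wash on cells loaded at 4 °C, which should strip to background.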